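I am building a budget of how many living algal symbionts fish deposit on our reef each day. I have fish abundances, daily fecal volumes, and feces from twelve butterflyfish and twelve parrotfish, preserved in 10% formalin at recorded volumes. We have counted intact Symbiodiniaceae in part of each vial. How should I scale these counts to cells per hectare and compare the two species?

Replace the intact counts before scaling anything. Dead symbionts can keep their shape, so your budget is probably inflated, perhaps unequally between species. Your remaining material should serve, because Symbiodiniaceae that entered 10% formalin alive reportedly still exclude trypan blue.

Homogenize for five seconds with fumes contained, then filter through 120 µm and 20 µm mesh. Add 40 µL of 0.4% trypan blue to 60 µL of filtrate. After five minutes, make eight hemocytometer counts, scoring golden-brown symbionts as alive at fixation and blue ones as already dead.

Support for this is thin, so first fix healthy cells, heat-killed cells and known mixtures, matching your storage time if possible. Return to intactness, labeled as such, only if these controls fail to separate.

Multiply the brown concentration by 5/3 and by the fixative dilution to get live cells per milliliter of feces. Average across fish within each species, including zeros, then multiply by daily fecal volume per fish and fish per hectare. Compare these as deliveries of dye-excluding cells, since showing growth takes unfixed material.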